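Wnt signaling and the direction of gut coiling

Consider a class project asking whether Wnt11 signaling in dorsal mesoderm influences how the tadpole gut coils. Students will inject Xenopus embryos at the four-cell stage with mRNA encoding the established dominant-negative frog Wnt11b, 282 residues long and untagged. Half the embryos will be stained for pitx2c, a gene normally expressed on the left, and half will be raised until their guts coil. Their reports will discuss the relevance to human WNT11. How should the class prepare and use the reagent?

The reagent is the frog's own established inhibitor, delivered as mRNA to the embryos in which it is already validated. It should be used exactly as it is.

The endpoint of a shortened Wnt becomes a concern when it is copied by alignment onto another protein. In mRNA-injected Xenopus, human WNT11 cut at the matching residue, 283, inhibits weakly, and ending it at 271 makes it about as effective as the frog reagent. This project transfers no endpoint, since the human protein appears only in the written discussion. Indeed, removing those 12 residues from frog Wnt11b weakens it in these embryos.

Transcribe the existing template and dilute the mRNA to 70 ng/µl. Deliver about 7–8 nl to each side, aiming for dorsal mesoderm, and prepare control-injected siblings as usual. At stages 30–32, classify pitx2c as left, right, bilateral or absent, expecting absence to be the most frequent abnormality. Score gut coiling in the remaining tadpoles against their controls. The class proceeds with the 282-residue construct.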